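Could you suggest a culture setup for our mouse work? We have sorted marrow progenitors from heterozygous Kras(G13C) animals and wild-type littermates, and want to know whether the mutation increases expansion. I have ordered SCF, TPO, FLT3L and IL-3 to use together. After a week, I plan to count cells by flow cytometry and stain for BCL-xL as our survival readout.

Plate equal numbers in SCF plus FLT3L, that pair plus IL-3, and your complete mixture. Divide viable mutant counts by wild-type counts in each, and measure EdU uptake and Annexin V/7-AAD staining, retaining dying cells.

One medium could mislead you. Human iPSC-derived G13C progenitors survive and cycle better than wild type in the pair, yet yield fewer cells with IL-3. Their BCL-xL is raised even then, so staining survivors cannot establish population survival.

Findings differ between labs and may not transfer to mouse marrow, so establish the direction using several animals.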